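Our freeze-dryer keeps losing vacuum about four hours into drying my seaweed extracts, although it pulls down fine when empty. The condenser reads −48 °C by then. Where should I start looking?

Start with the samples, since a good empty run suggests vapor from the load. Check whether they are melting or bubbling when the pressure rises.

- Residual ethanol or acetone is my first suspect if you used either, because −48 °C traps them poorly. Evaporate it off, dilute with water and refreeze.
- Salty extracts melt easily. Desalt them and freeze at −80 °C in layers under 1 cm.
- Too much load can overwhelm the condenser or ice up its inlet, especially if it normally runs colder. Defrost and halve the load.

To separate these, run the same volume of frozen water in the same flasks. If that holds, blame the extract. If it fails, isolate flasks one at a time to distinguish one leaking seal from overall overload. Change the pump oil if it looks milky.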